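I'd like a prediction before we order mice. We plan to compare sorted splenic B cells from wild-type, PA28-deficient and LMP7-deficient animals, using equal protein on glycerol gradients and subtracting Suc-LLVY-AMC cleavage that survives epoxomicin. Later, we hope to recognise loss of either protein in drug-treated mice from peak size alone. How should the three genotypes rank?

People usually worry about other proteases cutting this peptide, but your inhibitor subtraction deals with that. Even a wholly proteasomal signal, though, pools several kinds of particle. Remove an ingredient from such a population and the survivors, or newly assembled variants, may work just as fast. Different compositions then become indistinguishable.

My guess is that PA28-deficient cells will sit near wild type, as macrophages can, possibly because 19S-bearing particles account for most cleavage. The evidence is thin, and PA28 loss does reduce activity-probe labelling in intact splenocytes, so treat that as a suspicion. I can't place the LMP7 group. Standard β5 takes over, and published results point down, sideways and up, without a known reason. Your later experiment could consequently pass depleted animals as normal.

With such an inconsistent record across labs, use the three genotypes to find the ranking in your own preparation. Run replicates, express each summed peak relative to wild type, and see whether the differences exceed the scatter. Whatever you find, drop the idea of using peak size alone, because cleavage can overlook loss of either protein. Keep unfractionated lysate from every treated mouse, blot it for both PA28β and LMP7, and let those bands decide which animals are depleted.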